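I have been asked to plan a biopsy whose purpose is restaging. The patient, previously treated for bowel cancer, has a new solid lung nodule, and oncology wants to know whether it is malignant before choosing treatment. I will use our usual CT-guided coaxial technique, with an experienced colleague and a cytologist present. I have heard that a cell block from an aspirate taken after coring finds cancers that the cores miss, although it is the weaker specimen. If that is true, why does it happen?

Yes, it is true for mostly solid lung lesions. Cores overlook roughly one cancer in ten and the block roughly three in ten, but they do not overlook all the same ones. A weaker test adds something whenever it succeeds in patients in whom the stronger one fails. Together they leave about one in twenty undiagnosed.

As for why they fail in different people, my best guess is that aspiration picks up malignant cells when the cutting needle has taken too little or landed beside the tumor. I cannot tell whether suction deserves the credit or whether another sample of any kind would serve equally.

My plan is the same either way. I will take two or three cores and, if the patient remains stable, draw an aspirate before removing the introducer. Some will go into 10% formalin for the block even if the cores look excellent, since benign-reading cores can accompany a malignant block. I will tell oncology to accept malignancy in either specimen, and to pursue this nodule further if neither shows it.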